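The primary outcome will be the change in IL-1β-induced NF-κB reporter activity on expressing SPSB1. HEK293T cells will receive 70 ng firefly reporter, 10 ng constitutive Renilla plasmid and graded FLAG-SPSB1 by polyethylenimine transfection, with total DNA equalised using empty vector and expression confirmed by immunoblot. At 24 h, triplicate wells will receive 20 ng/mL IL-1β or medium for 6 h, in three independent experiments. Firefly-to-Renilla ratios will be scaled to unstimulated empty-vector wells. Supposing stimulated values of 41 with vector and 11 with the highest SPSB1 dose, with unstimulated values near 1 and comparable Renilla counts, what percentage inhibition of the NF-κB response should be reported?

Your firefly signal reflects NF-κB activity, but also plasmid delivery, general expression capacity and cell survival, so I would ask whether SPSB1 could simply be dampening output. To mimic your result, that would need to cut the signal nearly fourfold. General suppression should pull Renilla down too, and an effect on firefly itself should lower the unstimulated ratio towards 0.27. You see neither, and equalised DNA removes another source of imbalance. A selective effect on inducible transcription more broadly is not strictly excluded, but nothing suggests it, and an unrelated inducible reporter would be needed only to claim pathway specificity.

If SPSB1 did nothing, you would expect about 41 in both stimulated conditions. The remaining consideration is the baseline, which should be subtracted because your outcome is the induced response. That response is 40 units with vector and 10 with SPSB1.

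Report 75% inhibition of the IL-1β-induced NF-κB reporter response at the highest SPSB1 dose, calculated as 100 × [1 − (11 − 1)/(41 − 1)]. State that it is baseline-subtracted, since the total stimulated signal falls by 73%.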